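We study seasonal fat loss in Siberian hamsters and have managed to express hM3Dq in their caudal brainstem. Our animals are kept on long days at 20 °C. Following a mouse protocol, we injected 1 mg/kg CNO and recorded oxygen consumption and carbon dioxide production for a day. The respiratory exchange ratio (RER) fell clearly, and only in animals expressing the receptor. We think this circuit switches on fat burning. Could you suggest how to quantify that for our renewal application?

Most people would start by comparing mean daily RER and calling the difference extra fat burning. However, RER reflects fat's share of the fuel, and that share also rises when an animal cools and stops eating. In mice, your dose can drive brainstem neurons into producing such a torpor-like state. Hamsters are capable of torpor too, and animals without the receptor cannot reveal an effect that requires it.

First, replot your recordings hourly. With gases in ml/h, expenditure in kcal/h is (3.941 × VO2 + 1.106 × VCO2)/1000, and fat oxidation in mg/h is 1.67 × (VO2 − VCO2). Look for an early trough in expenditure, which can end long before RER recovers.

Second, and most importantly, weaken the activation. Give the hamsters three days to settle in the chambers, collect three baseline days, and log room temperature. Then test vehicle against CNO at 0.03, 0.1, 0.3 and 1 mg/kg. Alongside gas exchange and intake, read body temperature beforehand, at 2 hours and at 24 hours.

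Third, rest your claim on the lowest dose that shifts RER with no fall in either expenditure or temperature. The bottom of this range comes from limited evidence in male mice, so your hamsters may need a different amount. Go lower if 0.03 mg/kg still cools them.

Fourth, allow for reduced eating, which lowers RER unaided. Take food away an hour before a daytime injection at your chosen dose, and see whether RER drops below the vehicle plateau and calculated fat oxidation rises. Slower stomach emptying could still contribute.

Finally, show the higher doses on their own. If the fuel shift never appears without suppression, say that the circuit produces both. If the application is due before you can titrate, give the dose and explain that a torpor-like response remains possible.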